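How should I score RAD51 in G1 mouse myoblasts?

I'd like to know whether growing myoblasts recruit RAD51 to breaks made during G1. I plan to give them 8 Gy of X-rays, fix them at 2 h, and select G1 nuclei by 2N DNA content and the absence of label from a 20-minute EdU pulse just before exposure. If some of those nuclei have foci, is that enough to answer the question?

No, because a cell irradiated in G2 or mitosis misses your pulse, and if it then divides, its daughters are 2N and EdU-negative too. In proliferating human fibroblasts fixed 2 h after 10 Gy, such daughters can show RAD51 foci, despite the G2 checkpoint. The number of damaged myoblasts that divide may be different, so for you this is a risk to test.

Add a parallel culture with mitosis blocked. Start with 50 ng/mL nocodazole from 1 h before exposure until fixation, and include vehicle and sham controls. Make sure that anaphases and telophases disappear while S/G2 RAD51 foci persist. Otherwise, try a different mitotic inhibitor or follow live cells. Since cells entering S after your pulse could also pass for G1, try leaving EdU in throughout and scoring only EdU-negative, 2N nuclei that are also low in CENP-F.

Let the verified block settle it. Call the G1 foci inherited if they disappear, and regard inheritance as negligible if they hold steady. If they merely decline, assign at most the surviving signal to G1.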